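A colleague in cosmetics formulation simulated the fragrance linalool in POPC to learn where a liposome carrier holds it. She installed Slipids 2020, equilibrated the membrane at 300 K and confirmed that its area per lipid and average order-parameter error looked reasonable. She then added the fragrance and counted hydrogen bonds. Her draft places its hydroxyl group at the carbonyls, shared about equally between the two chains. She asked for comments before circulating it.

The equal sharing may come from the lipid model. In POPC, the 2020 parameters place both esters at one depth, whereas sn-1 is expected to be more buried. They also raise the sn-1 order error to something like four times that of the original. Neither of her checks would reveal this, because the area stays put and improved headgroup and glycerol order offsets the damage in the average. I recommend the following before the draft goes out.

She should first run fragrance-free membranes under the original and 2020 parameters, changing nothing else. Both cutoffs should be 1.4 nm, with Verlet lists, particle-mesh Ewald and dispersion corrections.

One decisive test is local order. She should evaluate S = ⟨3cos²θ − 1⟩/2 for individual C–H bonds, with θ measured from the membrane normal, and tabulate mean absolute departures from NMR for three regions: headgroup with glycerol, sn-1 and sn-2. At C2 and C3, she should mark any hydrogen pair more than 0.02 apart. Such splitting in sn-1 is an artifact of the update, even though it repairs the splitting at glycerol g1.

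The other decisive test is ester position. From separate density profiles, she should obtain each ester's mean distance from the center and form |z(sn-2)| − |z(sn-1)|. A positive value larger than its block-averaged uncertainty passes, while overlap suggests faulty backbone conformations. The terminal methyls deserve the same treatment, as the sn-1 end should also be deeper.

As a supporting check, she should set head-to-head and Luzzati thicknesses beside experimental values interpolated to 300 K. The Luzzati boundaries lie where water density drops to half of bulk.

The two main tests will probably favor the original for linalool, leaving the update for ingredients that stay among the headgroups. Her report should then acknowledge uncertain glycerol contacts and the flaws both versions have at the top of sn-2.

None of this proves her counts wrong. The ester offset comes from structural argument, and the limited evidence on these versions does not cover solutes. She should repeat the linalool run with the original and see whether equal sharing survives.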